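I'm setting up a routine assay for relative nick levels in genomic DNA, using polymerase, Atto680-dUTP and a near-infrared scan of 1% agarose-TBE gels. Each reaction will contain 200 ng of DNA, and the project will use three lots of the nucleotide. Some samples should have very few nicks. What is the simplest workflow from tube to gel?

Let each lot determine the workflow. On limited bench evidence, some Atto680-dUTP lots are clean, while others contain fluorescent impurities that trail just behind DNA and can pass for a labeled band.

For every lot, assemble a reaction with DNA and your normal dye amount, omit the polymerase, and load it unpurified beside your least-nicked sample. Anything fluorescing near its DNA is background. Where that matters beside the sample, use P30 spin columns on all stopped reactions, confirming removal with a cleaned no-polymerase control. Where it is negligible, load directly.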